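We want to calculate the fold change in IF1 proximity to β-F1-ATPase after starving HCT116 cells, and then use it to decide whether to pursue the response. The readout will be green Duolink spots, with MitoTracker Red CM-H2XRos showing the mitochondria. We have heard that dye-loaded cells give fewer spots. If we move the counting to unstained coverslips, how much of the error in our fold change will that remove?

The amount cannot be stated in advance, as a simple model shows.

Let N be spots per cell in a dye-free, whole-cell projection. Assume that staining multiplies this by a factor d, and that viewing one plane retains a fraction f. A stained single plane then gives S = N × d × f.

Dividing starved by fed gives:

Observed fold change = dye-free fold change × (d starved / d fed) × (f starved / f fed).

Losses therefore cancel only when they match across conditions.

Bench experience says that stained samples show fewer spots, but gives no size for the drop. The dye may hinder amplification, making d less than one. Alternatively, comparing planes with projections could explain some or all of the drop, and d could equal one.

Projecting entire stacks removes f. Omitting dye removes d, which might change nothing, so separate coverslips are a workable precaution without a demonstrated gain in accuracy.

Calculate your fold change from dye-free maximum projections, using one threshold from negative controls and dividing spots by nuclei. Show location in single planes on parallel stained coverslips.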